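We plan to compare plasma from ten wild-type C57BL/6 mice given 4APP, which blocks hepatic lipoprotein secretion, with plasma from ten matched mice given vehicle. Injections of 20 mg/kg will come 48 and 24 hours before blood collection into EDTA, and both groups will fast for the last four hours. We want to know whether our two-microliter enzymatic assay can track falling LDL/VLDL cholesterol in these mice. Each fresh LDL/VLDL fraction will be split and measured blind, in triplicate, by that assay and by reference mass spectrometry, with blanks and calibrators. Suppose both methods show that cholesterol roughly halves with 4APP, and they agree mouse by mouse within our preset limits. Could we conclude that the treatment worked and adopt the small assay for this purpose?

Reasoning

4APP is a purine analog that also stresses the liver, so the drug, its metabolites or extra bilirubin could interfere with the peroxide detection used in enzymatic cholesterol assays. That could make treated samples read falsely low. Mass spectrometry does not depend on that chemistry, however, so interference large enough to matter would pull the methods apart in treated mice. Your mouse-by-mouse agreement would exclude it.

EDTA binds metals as well as preventing clotting. Cholesterol esterase and oxidase do not need free metal ions, and peroxidase holds its iron tightly in heme, so the readout should be unaffected. If you separate by precipitation with divalent cations, EDTA could bind some, but standard reagents supply an excess, and both groups receive the same anticoagulant.

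The separation itself is shared by both methods, and mice carry most of their cholesterol in HDL, so a little carryover could shift both readings together. A similar carryover in each group would tend to shrink the proportional fall. Because 4APP can lower HDL too, carryover might instead contribute to the fall, but that would still reflect drug action. Neither case undermines a comparison of two methods measuring the same fraction.

The drug can also reduce appetite. Your four-hour fast limits differences from recent meals, and eating less for two days is an unlikely explanation for halving this fraction, whereas that is an expected result of blocking hepatic secretion. Any contribution from appetite would still be a real change for the assay to track. The resulting concentrations will be low, but blanks, calibrators and agreement in the treated animals would show that two microliters provides enough signal.

Yes, with those results you could confidently conclude that 4APP lowered LDL/VLDL cholesterol and that the small assay tracks the fall in these mice over the range tested. Go ahead as planned.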